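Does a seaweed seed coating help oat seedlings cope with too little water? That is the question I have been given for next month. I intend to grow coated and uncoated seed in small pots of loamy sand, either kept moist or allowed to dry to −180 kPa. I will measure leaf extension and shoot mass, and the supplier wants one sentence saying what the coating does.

Ordinarily I would compare growth losses and credit any benefit to better tolerance of water deficit, but that assumes drying changes only the water supply. Potted loamy sand can become about three times harder to penetrate at my target. Such resistance shortens wheat leaves even with abundant water and nitrate, and oats might behave similarly. A coating could conceivably help with either stress, and how much each contributes remains an open question.

So I need extra planted pots for both seed treatments. Once the oats have drawn the dry ones down, I'll compare their root zones with those of moist pots, using a penetrometer with a 2 mm, 30° cone. I'll also equalise feeding and the pace of drying. If resistance stays low throughout, hardness is an unlikely complication. If it climbs, I've learned that the soil hardens, which still leaves the coating's action unexplained.

The supplier will get both resistance and matric potential. If the coating helps, my sentence will say that it reduced sensitivity to drying in this soil.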